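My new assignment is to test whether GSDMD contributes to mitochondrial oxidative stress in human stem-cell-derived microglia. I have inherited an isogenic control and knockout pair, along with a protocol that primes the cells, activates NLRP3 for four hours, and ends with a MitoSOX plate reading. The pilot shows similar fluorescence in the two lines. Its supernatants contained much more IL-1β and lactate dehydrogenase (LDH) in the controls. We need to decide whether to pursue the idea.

The unequal LDH is what catches my eye. Control cells were rupturing, so their fluorescence probably came from fewer cells. If half were gone, the rest could be twice as bright and I would see a tie.

I need to stop rupture while keeping GSDMD pores active, and glycine does that. I will plate each line, resting and activated, with and without 5 mM glycine. It goes in an hour before activation and stays through dye loading, washes and reading.

Before staining, I will calculate percent LDH release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Protected controls must fall to roughly the knockout value, or I will shorten or weaken the stimulus. Support for this approach is thin and comes from mouse macrophages, so I cannot assume protection in microglia.

Then I will divide blank-corrected fluorescence by the matching resting value and test the genotype-by-glycine interaction across independent experiments. Higher control ROS appearing under glycine would justify pursuing GSDMD, although it would not show that the protein damages mitochondria directly.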